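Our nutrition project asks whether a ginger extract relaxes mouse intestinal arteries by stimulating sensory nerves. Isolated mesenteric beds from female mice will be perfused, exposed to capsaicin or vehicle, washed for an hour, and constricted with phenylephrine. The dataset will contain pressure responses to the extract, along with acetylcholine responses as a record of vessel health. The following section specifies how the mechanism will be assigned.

Interpretation will depend on a separate test of endothelial nitric oxide (NO). In male rat mesentery, calcitonin gene-related peptide (CGRP) liberated by capsaicin can eliminate most stimulated NO production, while replacement prostanoids keep acetylcholine responses intact. This rests on one laboratory's work, so mice need their own check.

1. In parallel beds, maintain 10 µM indomethacin, starting 15 minutes ahead, and constrict with 70 mM KCl substituted for sodium. Potassium blocks hyperpolarization but alone would leave the prostanoids working.
2. Give 100 nM acetylcholine for one minute, before pretreatment and after washout. A decline relative to vehicle, with preserved relaxation to the NO donor SNAP (300 nM, two minutes), identifies an endothelial deficit.
3. Test the extract at matched phenylephrine tone under indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes.
4. Under both inhibitors, calculate vehicle minus capsaicin percentage relaxation. A surviving difference supports nerves, although its absence cannot exclude nerves acting through NO.
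5. Seek confirmation with the antagonist CGRP(8–37), at 300 nM, without capsaicin.

Until then, any lost response will be called "capsaicin-sensitive".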